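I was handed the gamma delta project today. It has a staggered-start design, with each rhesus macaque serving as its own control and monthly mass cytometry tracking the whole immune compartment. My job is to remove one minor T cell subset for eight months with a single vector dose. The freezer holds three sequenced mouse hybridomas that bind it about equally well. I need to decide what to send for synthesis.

My instinct is to graft the binding loops onto rhesus frameworks and add an immunosuppressant, because vectored HIV antibodies so often fall to anti-drug antibodies (ADA). But those molecules are exceptionally mutated, and mutation load correlates with ADA. Mouse origin alone need not prevent months of depletion. A graft could weaken binding, and a drug started at dosing would confound every before-and-after comparison on my panel. I will try the simple chimera first.

1. I will align each clone to its own mouse germline and take the closest, leaving its variable domains intact.
2. I will attach rhesus constant regions, choosing IgG1 with LS substitutions for half-life and tagging the heavy-chain C terminus.
3. The cassette gets a CMV enhancer/chicken beta-actin promoter, a furin-P2A linker, and three 3′ UTR miR-142 target sites to limit expression in antigen-presenting cells.
4. I will express native and codon-optimized versions of both chains, keep the most productive pair, and recheck binding.
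5. Pilot animals must lack antibodies to AAV9 and carry only target allotypes that my clone recognizes.
6. Each will receive 3 × 10^12 genome copies/kg of AAV9, divided among six muscle sites, with no immunosuppression.

I need a metal channel for the tag, since a coated cell could otherwise pass for a deleted one. I will also watch any other lineage bearing the target and measure serum antibody and ADA alongside the counts.

A modest ADA bump in the second month will not change my plan. Rising ADA together with vanishing antibody and recovering cells would bring grafting or drugs back into consideration.

The basis for this is narrow, and it comes from an NK target. Nobody has isolated which design feature matters, and concurrent SIV infection may have softened ADA. I will verify durability in a few healthy animals before scheduling the staggered starts.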